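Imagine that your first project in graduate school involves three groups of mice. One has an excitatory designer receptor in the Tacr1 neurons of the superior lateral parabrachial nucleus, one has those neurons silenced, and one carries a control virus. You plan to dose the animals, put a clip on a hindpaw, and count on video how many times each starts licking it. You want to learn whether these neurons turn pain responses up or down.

Your count will fall in both experimental groups. Silenced mice hardly lick or shake. Activated mice also start licking less often, but they shake the paw for nearly twice as long, and they are still licking minutes after you take the clip away. Count only bouts during the pinch, and you will call both groups analgesic.

So time the shaking, and leave the camera on. Use mice with equal clip experience, and film a baseline after dosing. Pinch for 60 seconds, never beyond 70, then record for a fixed stretch that outlasts recovery in controls. Five minutes is a reasonable first choice. With the groups concealed, score each period for shaking seconds, licking seconds, licking bouts, escape attempts and freezing.

Does the shaking mouse hurt more? That is unsettled. Activation also makes mice hypervigilant, so it might just be trying to fling off the clip. Your rule is the same either way: reserve the word analgesia for mice that lick less, move normally, and show no rise in shaking, escape, freezing or later licking.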